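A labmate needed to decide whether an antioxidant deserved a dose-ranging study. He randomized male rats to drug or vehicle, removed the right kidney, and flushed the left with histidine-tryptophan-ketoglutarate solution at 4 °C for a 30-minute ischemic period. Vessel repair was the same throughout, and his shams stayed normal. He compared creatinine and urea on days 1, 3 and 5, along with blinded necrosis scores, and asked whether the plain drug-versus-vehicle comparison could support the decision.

Yes, it can. The concern with brief cold ischemia arises when the kidney is flushed with saline. That can leave worse and more prolonged injury than simple warm clamping, which is mild at 30 minutes, and it happens to a similar degree at 4 and 15 °C. A supposedly protected baseline may then carry substantial damage from the flush itself. Laboratories differ on this, so anyone using saline should check it against preservation solution and an unflushed clamp group.

His kidneys received a preservation solution at 4 °C, which is already the recommended way to limit flush injury. Both arms also shared the same surgery and ischemia time. There is no reason to change the fluid or repeat the experiment.

He should proceed as planned, estimating the drug-minus-vehicle difference in creatinine with a confidence interval, accounting for repeated samples from each rat, and seeing whether urea and histology agree. If the benefit is large and precise enough to matter, dose ranging is justified. His conclusion concerns the drug in flushed kidneys and needs no claim that flushing beats clamping alone.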